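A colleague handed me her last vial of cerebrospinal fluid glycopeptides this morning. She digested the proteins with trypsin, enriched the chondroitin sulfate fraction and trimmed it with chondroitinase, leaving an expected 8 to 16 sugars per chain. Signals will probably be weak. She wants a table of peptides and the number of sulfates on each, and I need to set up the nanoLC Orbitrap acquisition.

Most people would try polarity switching, expecting positive ions to shed their sulfates. But extensive shedding happens during HCD, while gentle nanospray appears largely to spare them. Switching would just take scans from her weak precursors. I will run positive only, near 1.8 kV, and identify peptides by HCD. From each intact neutral mass I will subtract the peptide, other modifications, 993.2809 for the linker hexasaccharide and 379.1115 per extra disaccharide, then divide by 79.9568 to count sulfates. The evidence is narrow, so I will check whether lighter forms exactly track heavier ones, softening the source if that is substantial.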